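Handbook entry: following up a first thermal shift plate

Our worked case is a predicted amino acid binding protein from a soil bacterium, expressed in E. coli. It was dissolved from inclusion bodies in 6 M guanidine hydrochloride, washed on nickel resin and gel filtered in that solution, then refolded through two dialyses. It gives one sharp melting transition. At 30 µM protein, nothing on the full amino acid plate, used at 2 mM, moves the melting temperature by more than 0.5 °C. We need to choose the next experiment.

1. Go on to other compound classes. A flat plate calls for exhaustive dialysis and a repeat when the protein has stayed folded during purification, because it may still hold a host metabolite. This protein was separated from small molecules while unfolded, so it had no pocket in which to carry one. Its negative result can be read as usual.
2. Screen peptides, polyamines, organic acids and sugars at 1–2 mM, keeping the protein at 20–40 µM. This puts each candidate in large excess. Include wells without compound to set the baseline.
3. Check that those reference wells still melt cooperatively, since a sample that has deteriorated in storage can miss its ligand.
4. Take shifts of about 2 °C or more to isothermal titration calorimetry, along with related compounds. The size of a shift says little about affinity. Expect one ligand per protein.
5. If every plate is flat, record the ligand as unidentified. It may be missing from our collection, or the site may have refolded incorrectly despite the sharp melt.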